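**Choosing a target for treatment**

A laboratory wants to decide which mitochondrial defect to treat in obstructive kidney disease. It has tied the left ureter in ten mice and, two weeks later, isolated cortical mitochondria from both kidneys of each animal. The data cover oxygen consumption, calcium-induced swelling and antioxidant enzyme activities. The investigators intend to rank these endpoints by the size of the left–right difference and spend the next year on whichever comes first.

That ranking could put a major defect last. By two weeks, mitochondria in the opposite kidney can be substantially impaired too, and subtraction removes whatever the sides share:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

Respiration that falls by half on both sides therefore scores zero. Meanwhile, an antioxidant enzyme that rises only contralaterally looks depleted in the obstructed kidney.

Before choosing a target, run a new cohort that includes time-matched, sham-operated mice. Process sham, contralateral and obstructed kidneys together at equal protein concentration. For every endpoint, estimate the three contrasts with confidence intervals, pairing kidneys within mice, and base the ranking on obstructed minus sham. Test succinate plus rotenone as well as pyruvate plus malate, since one can look normal while the other is depressed. Keep the absolute swelling absorbances, because normalized traces hide baseline differences.

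Evidence for contralateral impairment is narrow, so let your own contralateral-minus-sham interval show its extent. Until then, discard no target merely because the two kidneys agree.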